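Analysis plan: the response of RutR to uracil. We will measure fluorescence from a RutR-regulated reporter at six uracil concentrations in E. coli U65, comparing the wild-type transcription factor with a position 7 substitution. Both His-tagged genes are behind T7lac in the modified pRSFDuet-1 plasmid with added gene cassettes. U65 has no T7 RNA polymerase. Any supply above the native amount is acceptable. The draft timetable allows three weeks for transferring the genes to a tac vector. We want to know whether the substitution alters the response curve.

In U65, this plasmid yields more RutR than the chromosome does, and IPTG sets the amount, despite the missing polymerase. The transfer would therefore replace an adjustable source that we already own. In the same system, position 7 substitutions lower RutR abundance, so a shifted curve could simply reflect less protein.

Before any cloning, we will grow both constructs at 0, 3, 10, 100 and 1000 µM IPTG and harvest at OD600 0.6. Immunoblots will include empty vector and a strain with the same tag on chromosomal rutR. Bands will be normalized to total protein.

If the variant is weaker but sufficient, we will hold it at 1 mM and test wild type at 0, 3, 5, 10 and 15 µM, choosing the dose whose band matches. Empty-vector cultures at both assay doses will reveal effects of IPTG itself on fluorescence.

Only curves obtained at similar RutR abundance will be compared. We will change vectors if no adequate match is reachable, and otherwise run the uracil series with the existing plasmids.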